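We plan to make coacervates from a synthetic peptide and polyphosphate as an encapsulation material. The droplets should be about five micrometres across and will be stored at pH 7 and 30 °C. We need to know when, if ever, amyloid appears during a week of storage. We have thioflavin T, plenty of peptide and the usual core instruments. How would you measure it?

Begin with the fact that your material is a dense liquid before it is anything else. A probe that responds to restricted motion can shine in such surroundings with no ordered product present, so pictures taken before and after a structural change may be hard to tell apart.

Protein condensates offer a warning. They glow with thioflavin T from the outset, probably owing to viscosity, and can keep both their roundness and their apparent brightness while amyloid forms in the sample. Why they fail to brighten is unexplained, and for your peptide it is only a suspicion. Still, waiting for brighter droplets could lead you to certify a week's stability for a material containing fibrils.

I would take the timing from bulk fluorescence. Seal the coacervates in a plate at 30 °C with 10–20 µM dye, and record every 15 minutes from mixing at 440 nm excitation and 485 nm emission. Subtract a blank of dye plus polyphosphate. If the curve climbs clearly above drift, follow it to a plateau and report when half the rise is complete. Confirm new, unbranched fibrils by negative-stain electron microscopy of fresh and aged material, however the droplets look. If fibrils appear despite a flat curve, they may bind the dye poorly, so time them with an electron microscopy series instead.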